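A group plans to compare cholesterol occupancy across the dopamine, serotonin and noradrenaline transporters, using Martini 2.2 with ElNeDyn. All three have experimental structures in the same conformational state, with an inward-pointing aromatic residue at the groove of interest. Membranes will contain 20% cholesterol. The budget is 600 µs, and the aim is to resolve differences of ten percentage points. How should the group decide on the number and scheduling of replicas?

Model answer: Mismatched conformational states would be the first concern for most people, but these structures share one state.

Choosing a replica count from scatter assumes that the error is random, yet this model leaves part of the measured structure unsupported. If that part settles wrongly each time, the scatter can be small and the answer biased. If it does so at unpredictable times, the scatter is inflated, and effort goes into averaging an artefact.

The unsupported parts are the side chains, because ElNeDyn joins backbone beads. A groove aromatic can swing from core to membrane and considerably alter cholesterol binding while backbone RMSD stays low. If this affects the proteins unequally, the group could spend its budget establishing a false difference in selectivity, whose direction cannot be foreseen.

The schedule must therefore begin with a check of the side chains. Give each protein a pilot of a few microseconds, and compare every bulky groove residue's distance from the core with its mapped atomistic value. Allow time for atomistic runs, which, together with the structures, show whether a persistent flip is artificial. Restrain only such residues, treating equivalent positions consistently across the three proteins, and confirm that the reference orientations are reproduced. Estimate the scatter, and hence the replica count, from these corrected models. Reserve some time for unrestrained comparisons, and start every main replica correctly oriented, with its restraints in force through equilibration and production.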